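**Measuring viscosity in frozen digesta containing barley β-glucan**

When testing whether β-glucan thickens digesta, it is natural to freeze the samples, thaw them gently and measure the supernatant without ever heating it. With pig ileal digesta stored at −20°C and thawed twice, a diet supplying about 6% β-glucan from barley extract then reads the same as its control or only slightly higher. After 10 minutes at 80°C, the same supernatant is several times to nearly a hundred times as viscous as the heated control. The extract causes this large response to heat, although controls also roughly double in viscosity.

Measure thawed samples both before and after heating, and heat the controls too. Centrifuge at 12,000 × g for 10 minutes, read the supernatant, heat it at 80°C for 10 minutes, cool it and read it again. Reading at 20°C and 129 s⁻¹ works. Report both values, and compare heated treatment with heated control within each basal diet. The difference in heated digesta supernatant appears with both rapeseed meal and distillers dried grains with solubles (DDGS), but expect it to be roughly ten times larger with DDGS.

One possible but unproven explanation is that freezing makes β-glucan insoluble and heating redissolves it, though heat may instead create viscosity that the fresh digesta never had. Which reading is closer to viscosity inside the pig isn't established. The extract is only about a quarter β-glucan and also contains starch and other polysaccharides, so don't assume that β-glucan accounts for all the thickening.

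Heating reveals no effect of retrograded tapioca starch, although a supernatant assay excludes insoluble starch. For oat, purified or intact-grain β-glucan, lower doses, other viscous fibers, or other species and gut segments, the response isn't established, and paired readings are the place to start. Don't assume that chilling or freezing only once avoids the discrepancy. Fresh, unheated digesta remains the most direct sample for physiological viscosity.

Before interpreting either reading as gut viscosity, split a few fresh treatment and control samples, measuring one portion immediately and the other after your usual frozen storage, each before and after heating. A stored reading can stand in for fresh digesta only if it matches the fresh, unheated value.

If thawed, unheated digesta shows no difference between diets, do not conclude that β-glucan has no viscosity effect. Heat both treatment and control supernatants, measure again and report both readings.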